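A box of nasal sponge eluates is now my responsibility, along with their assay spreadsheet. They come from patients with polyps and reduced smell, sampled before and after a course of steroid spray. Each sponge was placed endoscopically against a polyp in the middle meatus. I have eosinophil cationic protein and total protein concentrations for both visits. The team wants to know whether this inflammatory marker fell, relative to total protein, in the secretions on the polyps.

These numbers come from whatever fluid touches the sponge. That would concern me if we wanted Bowman's gland secretions, since respiratory mucus probably dominates even cleft sponges, and I would choose a small head-down lavage. Our question concerns the polyp surface in the middle meatus, though, and the sponges lay directly against it.

I can use the samples as they are. I will divide eosinophil cationic protein by total protein, calculate each patient's after-to-before ratio, and summarize those paired changes on a log scale with a confidence interval.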